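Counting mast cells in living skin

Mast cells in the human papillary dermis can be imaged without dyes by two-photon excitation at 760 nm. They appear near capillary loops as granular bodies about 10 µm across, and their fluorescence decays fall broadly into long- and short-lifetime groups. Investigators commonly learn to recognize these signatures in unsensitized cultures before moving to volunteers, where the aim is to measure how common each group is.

Choose settings for the long-lifetime cells. Although brighter in unsensitized culture, they are about 2.5 to 3 times dimmer than short-lifetime cells in living dermis, and settings that suit conspicuous cells will undercount them. This factor comes from a single instrument, so check it in a depth-matched skin pilot.

At unchanged, safe power, exposure equals pilot time × required photons / the dim group's binned pilot photons. Lower the detection threshold to include that group. Then reimage several fields with longer exposure and a still lower threshold. A larger long-lifetime share reveals earlier losses.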